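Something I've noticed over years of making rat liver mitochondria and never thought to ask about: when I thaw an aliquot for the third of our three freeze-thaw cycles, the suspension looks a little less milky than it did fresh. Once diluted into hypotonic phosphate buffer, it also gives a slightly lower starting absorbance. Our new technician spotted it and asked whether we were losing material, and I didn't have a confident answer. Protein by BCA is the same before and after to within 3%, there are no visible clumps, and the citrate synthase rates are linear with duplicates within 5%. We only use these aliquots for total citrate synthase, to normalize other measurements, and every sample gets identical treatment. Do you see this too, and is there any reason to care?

That's normal, and you aren't losing material. The milkiness comes from light scattering by intact mitochondria. Freezing and thawing ruptures their membranes and releases matrix contents, so they scatter less, and hypotonic buffer adds to the effect by swelling any that remain intact. The spectrophotometer registers scattered light as absorbance, which explains the lower starting value.

There's no reason to care for total citrate synthase. It is a matrix enzyme, so opening the mitochondria is the purpose of those cycles, and activity comes from the slope regardless of a small baseline shift. With unchanged protein, no clumps, linear rates and close duplicates, I'd carry on as you are, mixing each thawed aliquot before sampling.

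You can tell your technician that everything is still in the tube, and that this is the same optical effect used to follow mitochondrial swelling at 540 nm.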